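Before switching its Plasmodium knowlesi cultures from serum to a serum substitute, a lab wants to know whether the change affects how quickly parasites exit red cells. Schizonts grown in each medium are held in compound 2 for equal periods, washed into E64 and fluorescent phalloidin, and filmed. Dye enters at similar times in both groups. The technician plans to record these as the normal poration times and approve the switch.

**1. Do these movies give normal poration times?**

They may not. E64 blocks host cell rupture, but it can also postpone the vacuole rupture and poration that still take place. In P. falciparum, times from washout can be about double and much more variable.

**2. Both groups received E64, so is the comparison still safe?**

No. If the medium influences egress through cysteine proteases, inhibiting them could erase the difference. Extra scatter also makes a real shift harder to detect.

**3. What should the technician do?**

She should wash both groups into 37°C medium with phalloidin but no E64, and film from the same early time. An E64-free pilot of about half an hour, lengthened if needed, should set the window. She should time events from washout, treat rupture as the upper bound for unresolved poration, keep already ruptured cells as at or before the first frame, and report the fraction that never ruptures. Not every lab sees the delay, masking is less certain, and knowlesi may differ. She should therefore keep a separate E64 arm and compare the effect of medium in both arms across independent repeats.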